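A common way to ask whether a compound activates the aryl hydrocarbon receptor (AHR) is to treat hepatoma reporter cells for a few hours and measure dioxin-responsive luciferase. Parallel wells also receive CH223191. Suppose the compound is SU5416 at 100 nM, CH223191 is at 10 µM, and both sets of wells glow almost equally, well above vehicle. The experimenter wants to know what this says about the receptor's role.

**Does this show that the compound bypasses AHR?**

It does not. This is the expected outcome for SU5416, which requires AHR yet largely resists CH223191. A concentration ratio says nothing about potency or ligand selectivity. SU5416 binds in the low nanomolar range, and an antagonist that works against one ligand can work poorly against another.

**How can the reasons for weak blockade be separated?**

Choose a reading time from a time course, since the SU5416 response can fade within a day. Then run agonist dose curves with and without 10 µM antagonist, reaching below the EC50, and include 1 nM TCDD. Inhibition only at low doses suggests that high doses outcompete the antagonist. Little shift anywhere, with TCDD inhibited, suggests selectivity. Uninhibited TCDD points to an assay fault. Do this in your own system, because labs disagree and the support comes only from brief hepatoma assays.

**What settles receptor dependence?**

Genetics does. Look for induction in wild-type cells that is lost in AHR-deficient cells, then confirm with cells lacking its partner ARNT.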